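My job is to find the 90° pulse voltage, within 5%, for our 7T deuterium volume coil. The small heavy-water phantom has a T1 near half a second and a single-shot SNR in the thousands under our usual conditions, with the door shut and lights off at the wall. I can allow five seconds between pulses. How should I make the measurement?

Saturation is the obvious worry, but five seconds is ten times T1, so recovery will be complete.

Then there's equipment that is switched off yet still connected, and so perhaps not silent. Mouse kidney extracts can keep high phosphatase activity after treatments meant to abolish it, inflating a reporter assay. Dark lighting can likewise keep adding deuterium noise, probably from live drivers, and only a breaker-off reference would expose it. For faint metabolites that could be costly.

Our room may well have such noise. However, my SNR already includes it, and received noise can't change the voltage at which the spins turn through 180°.

I'll use the wall switch as usual, step the voltage at fixed pulse length, locate the first signal null and halve that voltage.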